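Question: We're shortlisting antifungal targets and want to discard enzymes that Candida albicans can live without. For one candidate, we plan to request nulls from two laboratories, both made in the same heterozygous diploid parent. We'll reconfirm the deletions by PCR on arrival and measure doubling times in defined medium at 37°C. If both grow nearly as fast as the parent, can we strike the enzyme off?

Best answer: Mislabelled tubes are the usual fear with borrowed strains, but your PCR handles that. What remains is that these mutants exist because they could be recovered and maintained, a history that rewards anything masking the damage. A library yeast knockout can survive overnight drug exposure that kills a newly made equivalent, probably thanks to mutations picked up in culture.

In your organism, unrelated nulls can all have lost heterozygosity over most of a chromosome, possibly because only certain homozygous cells endure the deletion. You could discard an enzyme that the parent really needs.

Agreement between laboratories establishes neither dispensability nor the deletion's true growth cost. Request each null's immediate parent and other edits made by the same method, and sequence them all. Look genome-wide for runs where parental allele fractions of 0.5 become 0 or 1. If heterozygosity is intact and nothing else is suspect, call the enzyme dispensable in your medium. If both show large losses, keep it listed until you've tested a conditional shutoff in a verified heterozygous background.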